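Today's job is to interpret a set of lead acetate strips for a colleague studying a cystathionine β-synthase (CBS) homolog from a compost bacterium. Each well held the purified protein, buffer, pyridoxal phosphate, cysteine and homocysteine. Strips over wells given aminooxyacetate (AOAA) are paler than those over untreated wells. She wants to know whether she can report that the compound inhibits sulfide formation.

First I check whether anything in the wells consumes sulfide enzymatically. In bacterial cultures, AOAA can raise H₂S, probably by blocking the cysteine synthase CysK while another enzyme keeps producing. These wells contain one purified protein and no O-acetylserine, so that sink is absent and the ordinary reading holds. I'll subtract enzyme-free blanks, confirm that the stains fall within the calibrated range, and divide the treated signal by the untreated signal. She can report that AOAA inhibits sulfide formation by this protein.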